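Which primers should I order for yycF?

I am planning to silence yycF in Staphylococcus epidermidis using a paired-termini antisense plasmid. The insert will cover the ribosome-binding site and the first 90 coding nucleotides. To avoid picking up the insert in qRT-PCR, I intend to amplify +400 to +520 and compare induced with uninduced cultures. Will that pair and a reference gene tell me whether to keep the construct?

Best answer: A Ct comes from copying one short stretch of RNA, and different stretches of yycF can give very different answers. With your design, the bound region can lose around 99% of its signal while downstream readings stay almost level. You could discard a good construct.

Order another pair, near +15 to +35 and +150 to +170. The second site is absent from your insert, so neither antisense nor plasmid can amplify exponentially. Confirm that plasmid alone is blank, and report 2^(−ΔΔCt), induced relative to uninduced, for each position.

This pattern varies from lab to lab, so test both pairs on induced RNA, uninduced RNA and a 1:1 mixture prepared before reverse transcription. I would change my mind about using +400 to +520 alone if both positions fell alike. I would stop trusting the size of the drop if the mixture read well under the linear mean of the separate samples. That result, or no fall anywhere, calls for a protein measurement.

Buy both pairs, and treat the one crossing +90 as primary.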